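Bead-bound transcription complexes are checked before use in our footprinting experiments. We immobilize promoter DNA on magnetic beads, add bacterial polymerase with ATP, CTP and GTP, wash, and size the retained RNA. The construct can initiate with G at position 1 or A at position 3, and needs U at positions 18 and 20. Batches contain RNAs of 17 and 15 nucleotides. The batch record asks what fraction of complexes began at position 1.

1. Prepare a matched batch labeled only with [γ-32P]ATP, which tags RNA begun at position 3. Those complexes can slip past 18 before washing and stall at 20, holding 17-mers that mimic upstream starts.
2. Leave out phosphatase to preserve the tag, and run inactive polymerase to expose kinase labeling.
3. Multiply the tagged 17-mer/15-mer ratio by your batch's moles of 15-mer. Move that amount from the upstream total to the downstream total, because it is read-through.
4. Without this measurement, record "zero to the apparent fraction", since every 17-mer could have begun downstream.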